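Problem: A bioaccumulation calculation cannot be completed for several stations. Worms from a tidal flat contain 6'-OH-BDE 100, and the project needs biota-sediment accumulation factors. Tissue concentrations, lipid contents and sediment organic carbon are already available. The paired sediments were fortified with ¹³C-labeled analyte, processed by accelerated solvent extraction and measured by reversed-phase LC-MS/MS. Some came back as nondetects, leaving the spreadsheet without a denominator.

The usual first move is to substitute half the detection limit. However, these nondetects may be false. The extraction promotes conversion of analyte and label to an unidentified OH-pentaBDE eluting just before the parent, which a narrow window misses.

Reprocess every station. Establish the product's offset by overlaying an extracted spike and a solvent standard, then position both peaks from each injection's labeled trace. Inspect the native product position even where the parent is missing. Require coelution with the label and a confirmation transition, and flag product-only detections.

Total the two areas within each channel and take R = native total/labeled total, including for standards and blanks. Refit R = a × (native/labeled concentration ratio) + b. Sediment concentration is [(R − b)/a] × ng of label/g dry mass. Now divide the lipid-normalized tissue concentration by the carbon-normalized sediment concentration.

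Similar response of the two forms is only assumed. Check and report native spike recovery, because sediment values can remain about half the truth, roughly doubling the factors.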